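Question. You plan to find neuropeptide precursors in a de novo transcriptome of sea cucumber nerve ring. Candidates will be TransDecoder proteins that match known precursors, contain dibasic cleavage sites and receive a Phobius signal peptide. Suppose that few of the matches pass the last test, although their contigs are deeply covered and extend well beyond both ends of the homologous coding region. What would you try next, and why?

Model answer. Truncated assembly is the obvious suspect, but these contigs span the whole coding region. What remains is a test for a terminal feature, applied to a terminus chosen by software. If that boundary is drawn too far out, the feature appears internal and is liable to be classed as something else.

TransDecoder may have begun translating ahead of the true start codon, so that Phobius takes the signal peptide's hydrophobic core for a transmembrane segment. Real precursors would be rejected, and their families wrongly reported missing.

I would therefore inspect the rejects, whether labelled complete or 5′-partial, for a helix near the N-terminus. I would cut each such protein back to the closest methionine upstream of that helix, preserving the core, and resubmit it to Phobius. Those without such a methionine would stay unresolved. I would accept a revised start only if a signal peptide appeared, check that it lines up with the starts of known precursors, and confirm the cleavage site with a second predictor.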